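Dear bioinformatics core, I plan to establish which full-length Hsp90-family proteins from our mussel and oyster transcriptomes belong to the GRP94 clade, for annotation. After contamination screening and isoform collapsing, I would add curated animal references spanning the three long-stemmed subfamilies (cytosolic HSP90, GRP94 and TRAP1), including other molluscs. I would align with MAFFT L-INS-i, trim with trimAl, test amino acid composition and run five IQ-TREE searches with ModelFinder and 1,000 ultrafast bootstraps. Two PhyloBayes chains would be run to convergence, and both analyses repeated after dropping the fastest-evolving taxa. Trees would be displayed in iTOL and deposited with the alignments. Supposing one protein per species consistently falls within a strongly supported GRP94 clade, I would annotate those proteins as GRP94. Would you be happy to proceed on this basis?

Assigning a protein to a subfamily demands less of a tree than reconstructing the order in which subfamilies arose. No outgroup is specified, the usual models produce unrooted trees, and iTOL can display an arbitrary root as though it were meaningful. That would undermine a claim about which two subfamilies are sisters. Here, however, the evidence is a supported split separating the candidates and GRP94 references from cytosolic HSP90 and TRAP1. That grouping holds unless the true root lies inside GRP94, which is implausible for these ancient, well-separated paralogues.

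Long stems also raise the possibility that a divergent sequence is attracted to the wrong group. Such a sequence would tend to attach along a stem or shift between analyses, whereas the supposed candidates consistently fall within a group containing curated references. Molluscan sampling shortens the relevant branches, and composition testing, Bayesian analysis and removal of fast-evolving taxa probe the likely artefacts. Ultrafast bootstraps can be optimistic, but the assignment does not rest on them alone.

Trimming may remove the signal peptide and the terminal retention motif characteristic of GRP94. However, the conserved ATPase, middle and dimerisation domains should leave hundreds of aligned positions, ample for separating these subfamilies. Isoform collapsing could merge very recent duplicates, and a transcriptome can miss unexpressed genes, but those limitations affect copy number rather than the identity of a recovered protein.

Bivalve tissues may also contain algae and parasites with their own Hsp90 proteins. Contamination screening addresses this, and a surviving foreign sequence would probably stand apart from the molluscan references. Using full-length proteins further avoids the unstable placement of fragments.

None of these concerns poses a material risk to the stated annotation, so the work should go ahead as planned. If one protein per species consistently falls within the strongly supported GRP94 group, it can be annotated as GRP94 with high confidence, and the remaining chance of a wrong subfamily assignment is small.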